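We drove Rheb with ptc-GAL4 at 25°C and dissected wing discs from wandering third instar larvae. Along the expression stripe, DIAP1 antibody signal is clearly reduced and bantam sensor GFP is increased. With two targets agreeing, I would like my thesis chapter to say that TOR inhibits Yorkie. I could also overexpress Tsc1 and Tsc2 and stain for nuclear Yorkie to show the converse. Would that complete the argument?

No. Rheb can suppress both of these survival factors without any detectable Yorkie inhibition, so their agreement cannot establish it. Your converse experiment would also mislead, because TOR inhibition yields more nuclear, less phosphorylated Yorkie with weaker target binding and output.

Put fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter into both backgrounds, with yki RNAi as a positive control. Settle disagreements by measuring enhancer occupancy with chromatin immunoprecipitation. Claim inhibition only if the reporters drop. For now, report the two decreases and say that limited evidence favors a Yorkie-independent cause.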